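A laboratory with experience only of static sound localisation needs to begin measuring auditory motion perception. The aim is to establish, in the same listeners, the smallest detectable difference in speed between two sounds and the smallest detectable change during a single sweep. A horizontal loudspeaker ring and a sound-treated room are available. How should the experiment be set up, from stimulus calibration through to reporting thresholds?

I would use two-interval forced choice for both tasks, with matched sounds, durations and reference speeds.

1. Calibrate each loudspeaker at the head position, matching level within about 0.5 dB and equalising spectrum and delay, since irregularities can sound like speed changes.
2. Generate fresh broadband noise for each interval, roughly 0.2 to 12 kHz at 65 dB SPL with 20 ms ramps. Pan smoothly between speakers, ideally no more than 5 to 10 degrees apart. If yours are much sparser, consider headphone rendering with head-related transfer functions.
3. Record complete sweeps, preferably binaurally, to check for clicks and level ripple. Use a headrest and keep trajectories frontal, where acuity is best.
4. Start with references of 30, 60 and 90 degrees per second and durations near one second. Vary start position and direction, and rove duration by about 30% in both tasks to weaken distance and endpoint cues.
5. For discrimination, ask which steady sweep was faster. For change detection, ask which sweep changed, pairing a steady sweep with one that steps from slower to faster halfway through. Keep position continuous and average speed equal.
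6. Recruit about 12 to 20 listeners with normal audiograms, refining the number from pilot variability. Give an hour's practice with feedback, then counterbalance task order.
7. Run at least three three-down, one-up staircases per condition, each of 60 to 80 trials with logarithmic steps. Start near a 100% difference, as auditory speed thresholds are often tens of percent.
8. Fit psychometric functions and report individual 79% correct thresholds with confidence intervals, in degrees per second and as fractions of the reference. Check whether distance or duration predicts responses better than speed.

To compare the tasks, express the step threshold as (end speed − reference) / reference, and report the full jump separately. Each half differs from the reference by only half the jump, so the full jump can make an equally sensitive listener look about 1.4 to 2 times worse, or more if divided by the starting speed. Listeners could also succeed just by comparing the sweeps' start or end speeds. If you need to isolate hearing the change itself, rove base speed between intervals enough to make that comparison useless.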